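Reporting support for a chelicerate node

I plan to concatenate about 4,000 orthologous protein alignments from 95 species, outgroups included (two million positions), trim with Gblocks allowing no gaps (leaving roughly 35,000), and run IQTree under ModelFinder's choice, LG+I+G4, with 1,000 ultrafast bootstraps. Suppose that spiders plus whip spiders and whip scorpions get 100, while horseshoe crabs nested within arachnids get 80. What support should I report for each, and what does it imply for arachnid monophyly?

The straightforward reading is that one node is strongly supported and the other is unresolved. Ultrafast bootstrap values are conventionally considered strong at 95 or above, so 80 should not be read as generously as a standard bootstrap of 80. Spiders plus whip spiders and whip scorpions, the Tetrapulmonata, pass that threshold, while the nested position of horseshoe crabs does not.

Could discarding about 98% of the positions undo this? Allowing no gaps favours conserved regions recovered across the species, and it sacrifices a good deal of information. However, roughly 35,000 positions remain a substantial alignment. To mislead you about Tetrapulmonata, the filter would have to favour sites that falsely unite those orders, and gap-based selection has no obvious reason to do so. The group also has independent anatomical support, including its arrangement of book lungs and its clasp-knife chelicerae. Different trimming, or a site-heterogeneous model, could well move the horseshoe crabs, but you would already be treating their position as uncertain.

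The original reading therefore holds. Report Tetrapulmonata as strongly supported (UFBoot 100) and the nesting of horseshoe crabs as recovered without reliable support (UFBoot 80), stating the model, the 1,000 replicates and the trimmed alignment length. Arachnida is not monophyletic in your best tree, but this analysis neither convincingly rejects nor establishes its monophyly.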